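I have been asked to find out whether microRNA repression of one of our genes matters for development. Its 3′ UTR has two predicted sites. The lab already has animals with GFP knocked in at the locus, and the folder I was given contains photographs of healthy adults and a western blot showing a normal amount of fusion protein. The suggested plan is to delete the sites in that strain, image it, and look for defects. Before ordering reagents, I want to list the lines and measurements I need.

My data will come from two properties of the protein. Fluorescence reflects how much is present, while defects reflect how much work it does. The blot shows abundance, and the photographs show only that activity suffices for ordinary development. If GFP weakens each molecule slightly, my mutants could glow brightly yet stay below the activity that causes defects. I would wrongly call the sites unimportant.

So, above all, I need identical edits in tagged and untagged animals, with expression read from the first and phenotype from the second.

1. I will inject both strains and keep both parents as controls. The tag is too close to the sites to cross away.
2. I will delete the sites precisely, singly and together, in case they are redundant. Removing the whole UTR could also remove positive elements.
3. I will divide background-subtracted mutant fluorescence by that of the tagged parent, matching stage and cell type. RT-qPCR will tell me whether mRNA changes similarly in both backgrounds.
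4. I will pilot several temperatures, then score all lines together on a graded scale. Similar derepression with milder defects in tagged animals would implicate the tag.
5. I will measure a direct target in both parents to test the fusion's activity.
6. Before calling a site dispensable, I will also remove a parallel repressor and compare against that mutant alone. If the combination is lethal, I will maintain it with a rescuing array and score progeny that lose it.

I must not clear the tag using only a severe genotype, because a huge excess can push even weakened protein over the threshold. The evidence for masking comes from one protein with one tag, so ours may be fine. If a moderate allele behaves alike in both backgrounds, I can phenotype the tagged strain too.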